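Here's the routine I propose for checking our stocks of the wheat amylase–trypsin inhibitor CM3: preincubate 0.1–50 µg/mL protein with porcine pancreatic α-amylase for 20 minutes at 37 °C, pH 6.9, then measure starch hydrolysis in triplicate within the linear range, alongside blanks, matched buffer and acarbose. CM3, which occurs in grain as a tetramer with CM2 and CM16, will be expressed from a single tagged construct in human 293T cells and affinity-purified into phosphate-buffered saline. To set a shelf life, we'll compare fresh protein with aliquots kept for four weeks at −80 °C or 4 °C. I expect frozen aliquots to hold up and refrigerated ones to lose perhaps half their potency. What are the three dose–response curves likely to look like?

I expect storage losses to show up as a rightward shift, but only if fresh protein gives a curve to shift. If the stocks behaved as hoped, the fresh and frozen curves would overlap, and the refrigerated IC50 would be about twice as high. So I first need a reason to believe that fresh material inhibits this enzyme.

The concentration range looks adequate. At roughly 16 kDa, 50 µg/mL is about 3 µM, ample for a good protein inhibitor, and twenty minutes should allow binding. Blanks, matched buffer and linear rates cover the usual assay artefacts. Acarbose shows that the enzyme can be inhibited, but tells me nothing about whether CM3 can do it.

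Human cells can form the necessary disulfides if the protein enters the secretory pathway, although the tag could interfere. Even granting perfect folding, though, I have a problem with what is being made. In grain, CM3 works in a tetramer with CM2 and CM16, and strong amylase inhibition depends on that assembly. A single construct supplies only CM3, and 293T cells have neither partner. I have no grounds to expect CM3 alone to replace the complex. The enzyme choice adds to my doubt, since the tetrameric inhibitors favour insect amylases, so even adding the partners would not guarantee a useful response with the porcine enzyme.

What would I see, then? Intact and degraded CM3 would both leave starch hydrolysis essentially unchanged. The three curves would agree, which could be mistaken for stability at 4 °C, or for three ruined preparations. Nothing in the proposed controls separates those readings. A small dip at the highest dose would not help much, because it would give no IC50 from which to measure a twofold loss.

I therefore expect three nearly flat, overlapping lines close to 100% of control activity, with weak inhibition at most, while acarbose gives a normal sigmoid. I would not set a shelf life with this routine. Before storing anything, I would run fresh CM3 once to check that prediction, and plan to base the four-week comparison on soluble, intact protein recovered by size-exclusion chromatography, together with whichever activity the stocks are actually meant to provide.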